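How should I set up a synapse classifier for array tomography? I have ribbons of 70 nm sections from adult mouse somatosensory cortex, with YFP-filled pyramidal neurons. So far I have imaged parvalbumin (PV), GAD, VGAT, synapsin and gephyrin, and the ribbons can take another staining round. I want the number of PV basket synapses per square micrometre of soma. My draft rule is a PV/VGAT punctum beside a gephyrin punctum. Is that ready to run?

**Best answer:** Use your extra round for the GABA-A receptor α1 subunit, and take gephyrin out of the acceptance rule. Even at this resolution, expect something like 20–35% of real inhibitory synapses on pyramidal somata to show no detectable gephyrin. Thin sections help separate neighbouring structures, but they cannot reveal a scaffold that is too scarce to label. Your rule would give a low density and favour large terminals, since boutons with gephyrin have nearly double the volume of those without it.

1. Register the α1 images to the earlier rounds, reconstruct each soma from YFP, and measure its surface area.
2. Switch off gephyrin and list every PV-positive, VGAT-positive bouton touching that surface.
3. Require GAD, VGAT and synapsin together on at least two consecutive sections.
4. Require adjacent α1 on at least one section, lying between the bouton and your soma. This guards against terminals that brush your cell but synapse on another.
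5. Rerun with several minimum sizes. A strict cutoff preferentially removes gephyrin-negative boutons and brings the bias back.
6. Switch gephyrin on, follow each contact through all its sections, and label it detected or undetected.
7. Divide accepted synapses by surface area. For each cell and mouse, also give the apposition count and the gephyrin-positive fraction, without applying any standard correction factor.

As rough guides, appositions should be near 0.15 per µm², and gephyrin should appear at two thirds to four fifths of accepted synapses. Do not adjust thresholds to push that towards 100%. Bright gephyrin at nearby dendritic synapses on the same sections argues against a failed stain.

These expectations rest on small samples, and results differ between labs. Check them on your ribbons by comparing counts with and without the gephyrin requirement and, if possible, examining some negative contacts by correlated electron microscopy.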